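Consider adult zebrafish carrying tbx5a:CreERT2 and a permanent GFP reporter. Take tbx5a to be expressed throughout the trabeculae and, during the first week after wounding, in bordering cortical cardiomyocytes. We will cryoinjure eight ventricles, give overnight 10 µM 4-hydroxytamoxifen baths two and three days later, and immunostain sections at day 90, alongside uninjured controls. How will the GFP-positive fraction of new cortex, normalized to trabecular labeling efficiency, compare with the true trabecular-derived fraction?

The reporter permanently marks cells that contain CreERT2 while 4-hydroxytamoxifen is present, whatever their origin. The baths on days two and three fall within the week when bordering cortical cardiomyocytes express tbx5a. Those cells will therefore be labeled alongside trabeculae, and they are well placed to proliferate and rebuild the cortex. Lingering drug could extend this window, but the baths alone already create the overlap.

The error would be small only if these cells recombined poorly or contributed little new cortex, and neither is likely. As an illustration, if trabeculae supply 20% of new cortex and half the remainder comes from cortical cells labeled with equal efficiency, the normalized result is 60%. Normalization corrects for missed trabecular cells but cannot remove labeled cortical ones. Uninjured controls will look reassuringly clean because their cortex never receives the inducing injury.

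The normalized GFP-positive fraction will overestimate the true trabecular-derived fraction, probably substantially, and could be high even with no trabecular contribution. The remedy is to label before injury, allow a washout of roughly two weeks or more, and confirm that cortex is GFP-negative both before wounding and in the early border zone.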